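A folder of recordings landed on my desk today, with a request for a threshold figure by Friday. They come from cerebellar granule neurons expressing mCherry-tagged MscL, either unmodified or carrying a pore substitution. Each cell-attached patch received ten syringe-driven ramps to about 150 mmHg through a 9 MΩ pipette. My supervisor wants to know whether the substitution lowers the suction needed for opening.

My instinct is to score sweep one and treat later shifts as patch fatigue. But early sweeps often contain only partial responses, probably because the cytoskeleton still bears some load. Those little bursts could put a sensitive mutant at almost double its full threshold, right beside wild type. Averaging all ten would blur the gap too.

I will therefore hide the labels and pressure traces and sort by appearance first. Large, low-noise currents that end crisply on release count as full, whatever their sweep number. Anything that fails to recover to baseline goes out. Then I will read pressure at current onset and calculate separate partial and full means for each patch.

Friday's figure will compare full thresholds, one point per neuron. Beside it I will show partial thresholds, cycles until conversion and the share of patches that never converted, which get no point in the main panel.

This behavior is not widely established, so I will plot threshold by cycle to look for a plateau and request excised patches and reporter-only controls.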